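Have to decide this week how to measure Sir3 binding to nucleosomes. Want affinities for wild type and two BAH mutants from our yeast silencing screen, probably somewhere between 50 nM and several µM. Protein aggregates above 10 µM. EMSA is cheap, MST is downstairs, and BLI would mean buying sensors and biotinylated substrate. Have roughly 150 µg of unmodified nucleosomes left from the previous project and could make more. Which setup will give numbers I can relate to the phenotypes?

I'd use EMSA. It covers your range and reveals aggregation and higher-order binding, which can distort MST and BLI fits. Your 150 µg is about 700 pmol, enough for thousands of lanes, and unmodified is the right substrate because H4K16 acetylation and H3K79 methylation weaken binding. Check the stock on a native gel first.

Use 5 to 10 nM nucleosome in 10 µL, with twofold Sir3 dilutions from 5 µM to about 5 nM in 100 mM salt. Spin the protein first, incubate for 30 minutes, run cold 5% gels in 0.25x TBE and stain with SYBR Gold. Fit loss of free nucleosome from three independent titrations. Report apparent affinities, with lower bounds on Kd for mutants that don't saturate.

For relating numbers to phenotypes, the protein matters more than the instrument. Sir3 needs its native, acetylated N terminus, so use a C-terminal tag and yeast or insect expression. Include a free DNA titration, because DNA binding by full-length Sir3 can mask a BAH defect. If it does, add competitor DNA or compare isolated BAH domains. Also check mutant levels in yeast by western blot, since instability alone can abolish silencing. If affinities and phenotypes still disagree and your leftover nucleosomes are frog or human, repeat with a small batch made from yeast histones. Their sequences differ, though that may not matter for Sir3.

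Switch to MST with fluorescent nucleosomes if complexes fall apart in the gel. BLI is only worth buying into if you need off-rates.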